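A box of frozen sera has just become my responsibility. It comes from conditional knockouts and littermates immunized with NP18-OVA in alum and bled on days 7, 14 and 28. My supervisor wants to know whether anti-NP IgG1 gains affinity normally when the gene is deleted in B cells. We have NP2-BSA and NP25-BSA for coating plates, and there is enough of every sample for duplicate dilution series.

Does the immunogen suit the question? With 18 haptens per carrier, NP-specific cells will overwhelm the OVA-specific ones. That would worry me if I were measuring the balance between them, since an already lopsided response can hardly become more so. I would then want lighter conjugates with opposite winners and probes for both populations.

But I have been asked about affinity within the anti-NP response. NP-specific clones still mutate and undergo selection when OVA binders are scarce, and dense conjugates are suitable for following that. These sera will do.

I will titrate each sample on both coatings and detect IgG1, with a pooled reference on every plate and genotypes spread across plates. NP2-BSA captures mainly high-affinity antibody, whereas NP25-BSA captures a broad range. Dividing the NP2 titer by the NP25 titer gives my maturation index.

Then I will compare its rise over time between genotypes, allowing for repeated bleeds from each mouse. I will show the underlying titers too and frame the conclusion around serum anti-NP affinity.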